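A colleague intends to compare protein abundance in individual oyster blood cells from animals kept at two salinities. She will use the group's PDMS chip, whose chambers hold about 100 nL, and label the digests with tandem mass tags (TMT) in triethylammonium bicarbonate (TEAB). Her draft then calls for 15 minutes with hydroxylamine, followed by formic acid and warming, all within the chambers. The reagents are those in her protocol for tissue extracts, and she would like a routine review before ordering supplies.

The plan needs a different quencher and a longer quench. Although hydroxylamine suits her extracts in tubes, combining it with formic acid in a PDMS chip brings on bubbling and channel darkening. The bubbles can force sample out of place and interrupt flow. Tris prevents this and is compatible with efficient labeling.

The revised procedure should read as follows.

1. Use chambers coated with the detergent dodecyl maltoside, and prepare the cell digests as planned.
2. Incubate the peptides with TMT for one hour in 10% acetonitrile and 100 mM TEAB.
3. After labeling, introduce 20 nL of a 200 mM Tris stock into each chamber, leaving hydroxylamine out entirely. The primary amine of Tris reacts with the surplus tag.
4. Incubate for one further hour. The draft's 15 minutes should not be carried over, because mixing in the device can be slow and it isn't established how soon the quench is complete.
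5. Introduce 10% formic acid to give a final concentration of 5%.
6. Keep the chip at 40 °C for 55 minutes, then proceed to collection.

There is no need to order a different buffer. Bicarbonate does release carbon dioxide on acidification, which makes TEAB a natural suspect, but the problem is prevented by Tris while both TEAB and formic acid remain.

The behavior is known qualitatively for a single chip design, so moving to another PDMS device would not justify assuming that hydroxylamine is safe there. Should she need it in a different setup, she should first fill blank chambers on a spare chip with labeling buffer. Half would receive hydroxylamine and half an equal volume of Tris. After identical incubation, acidification and warming, she would compare the two sets for bubbles and darkening.

For the salinity experiment, she should order Tris and proceed with the six steps above.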